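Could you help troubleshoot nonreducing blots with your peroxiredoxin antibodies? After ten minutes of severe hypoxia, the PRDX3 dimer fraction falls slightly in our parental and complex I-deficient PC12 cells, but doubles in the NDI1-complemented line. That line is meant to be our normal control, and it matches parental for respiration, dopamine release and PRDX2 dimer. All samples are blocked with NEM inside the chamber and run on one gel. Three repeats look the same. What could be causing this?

My best bet is that the blot is right and NDI1 is increasing matrix peroxide during hypoxia. Matrix dehydrogenases make less ROS as oxygen falls, which fits the PRDX3 dip in your other two lines. But hypoxia also backs up reduced ubiquinone and stalls NDI1, which faces the matrix and probably leaks enough electrons there to turn that fall into a rise. Respiration, dopamine release and cytosolic PRDX2 could all look normal while this happens. NDI1 can cause this reversal in carotid body glomus cells, but it needs confirming in PC12, and complex III could also be the source.

The next possibility is slower PRDX3 recycling, since altered NADH levels or membrane potential could limit the NADPH supply to thioredoxin 2. Third is a peculiarity of that line, particularly if it is clonal. Blot for PRDX3, TRX2 and TXNRD2 under reducing conditions, and test an independent NDI1 pool. An antibody or blocking problem is unlikely to single out one line three times.

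For the next run, compare all three lines at 0, 2, 5 and 10 minutes of hypoxia, adding ten-minute samples with flavone (try 50 to 100 µM) or S3QEL-2 (about 10 µM), plus vehicle and normoxic drug controls. Flavone inhibits NDI1 but is not very selective, so confirm the dose against rotenone-resistant respiration. Protection by both drugs points to complex III, whereas protection by flavone alone favors NDI1 itself. To test recycling, give a brief peroxide pulse, add catalase and follow dimer loss over 15 minutes in the chamber. Matrix-targeted roGFP or HyPer7 is a useful second readout, although HyPer7 also depends on thioredoxin for reduction. Use cells without a GFP reporter and record before, during and after hypoxia, looking for reversible oxidation only with NDI1.

Quantify dimer as a fraction of dimer plus monomer on unsaturated exposures, and compare the starting fractions, since doubling from 5% means much less than doubling from 35%.

If the effect tracks NDI1 expression, use the lowest level that restores respiration. If it persists, re-express the missing complex I subunit as your redox control. Do this in cells without NDI1, since it can raise matrix ROS even alongside intact complex I. Meanwhile, use parental cells as the normal reference and report NDI1 as a respiratory rescue with a different PRDX3 response, which may be a finding worth pursuing.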